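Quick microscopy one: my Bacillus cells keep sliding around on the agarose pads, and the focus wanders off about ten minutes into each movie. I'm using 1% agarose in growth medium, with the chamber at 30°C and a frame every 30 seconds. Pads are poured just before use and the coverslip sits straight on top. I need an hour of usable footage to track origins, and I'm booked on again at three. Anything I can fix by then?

Yes, this should be fixable by three. Your pads are probably too wet at first, letting cells slide, and then shrink as they dry because they aren't sealed.

1. Use 1.5 to 2% agarose in medium, cast flat in a Gene Frame or between slides with spacers. Let it set for 20 to 30 minutes.
2. Spot about 1 µl of cells and wait until the liquid disappears, usually a few minutes, before lowering the coverslip without sliding it.
3. Seal with the frame or VALAP. Cut the pad into strips about 5 mm wide with air on either side, because Bacillus quickly suffers without oxygen.
4. Warm the chamber now if you can, ideally for at least an hour, and keep your slides and oil at 30°C. Let the mounted slide settle on the stage for 15 minutes.
5. Turn on hardware autofocus, or use software autofocus in transmitted light to avoid bleaching. Image near an air channel, but slightly in from the edge.

Make a spare pad and run a ten-minute test. If cells move independently, dry the spare for longer. If the whole field drifts, check the seal and slide clips, and allow more warming time. Residual sideways drift can be corrected with StackReg in Fiji, but lost focus can't, so refocus by hand every few minutes if necessary.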